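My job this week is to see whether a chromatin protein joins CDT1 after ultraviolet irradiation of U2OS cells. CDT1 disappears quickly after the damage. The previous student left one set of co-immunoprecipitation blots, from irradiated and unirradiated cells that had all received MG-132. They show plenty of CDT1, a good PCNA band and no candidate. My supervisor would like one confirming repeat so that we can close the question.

An identical repeat would leave the same doubt. MG-132 can strengthen controls while reducing a genuine partner, as it can favor Insig-1 but weaken UBIAD1 binding to HMG CoA reductase. There is little evidence on how widely that happens, so I need my own comparison. I'll sample soon after irradiation without inhibitor to find when CDT1 is still recoverable, pooling dishes as needed. At that time I'll test irradiated and unirradiated cells, both with and without MG-132, normalizing background-subtracted candidate signal to captured CDT1. Until then, the question stays open.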